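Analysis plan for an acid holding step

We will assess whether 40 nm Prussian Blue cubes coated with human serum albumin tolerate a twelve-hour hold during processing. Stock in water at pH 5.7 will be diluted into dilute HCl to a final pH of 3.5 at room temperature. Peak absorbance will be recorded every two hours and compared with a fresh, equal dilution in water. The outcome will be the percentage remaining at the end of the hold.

The water dilution is a suitable reference provided that the transfer itself leaves the absorption band alone. That condition fails when these particles enter pH 7.4 phosphate, where a reversible acid-base change lowers the peak by about a fifth in seconds and shifts it to shorter wavelength. Such an assay needs a starting value taken in the freshly mixed buffer.

Our transfer runs from pH 5.7 down to 3.5, which changes neither the position nor the height of the band. The water dilution therefore represents the starting absorbance of the acid sample.

We will subtract the appropriate solvent blanks, read at the maximum near 710 nm, and calculate percent remaining as 100 × A(acid, time t) / A(fresh water dilution). Both preparations will have the same stock volume, final volume and path length. Each replicate will be calculated individually, and the twelve-hour values will be summarized by their mean and standard deviation. The water reading will serve as 100% without adjustment.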